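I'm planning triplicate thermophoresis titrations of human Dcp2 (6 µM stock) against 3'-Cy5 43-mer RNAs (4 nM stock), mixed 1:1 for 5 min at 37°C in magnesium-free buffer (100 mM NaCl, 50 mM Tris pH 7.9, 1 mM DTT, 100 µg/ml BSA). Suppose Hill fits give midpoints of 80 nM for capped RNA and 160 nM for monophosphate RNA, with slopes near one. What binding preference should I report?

Thermophoresis follows how a fluorescent molecule responds to a small temperature gradient. Protein binding changes that response, so a titration traces the fraction of RNA bound. Its midpoint approximates the dissociation constant when the mixture has equilibrated and the labelled RNA is too dilute to deplete the protein.

After 1:1 mixing, you have 2 nM RNA and at most 3 µM Dcp2. The RNA is fortyfold below the lower midpoint, so depletion is negligible. The top concentration gives roughly 97% and 95% occupancy, enough to define both plateaus. Five minutes at 37°C should be ample for ordinary protein–RNA binding at these affinities, and slopes near one are consistent with simple, noncooperative binding.

The question particular to Dcp2 is whether it removes the cap during the measurement, turning your capped RNA into the monophosphate form and shrinking the difference. Catalysis requires divalent metal, however, and your buffer supplies none. Trace carryover is unlikely to support appreciable decapping during such a short incubation, so you can treat the two curves as belonging to the intended RNAs. Both also carry the same label at the end remote from the cap, making the comparison well matched.

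I would report an approximately twofold preference for capped RNA, with apparent dissociation constants of 80 nM for capped and 160 nM for monophosphate RNA under these magnesium-free conditions. Give the uncertainty on each value and on their ratio from the three titrations. The difference corresponds to only about 0.4 kcal/mol at 37°C, which suggests that the RNA body provides most of the binding energy and the cap adds a modest contribution.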